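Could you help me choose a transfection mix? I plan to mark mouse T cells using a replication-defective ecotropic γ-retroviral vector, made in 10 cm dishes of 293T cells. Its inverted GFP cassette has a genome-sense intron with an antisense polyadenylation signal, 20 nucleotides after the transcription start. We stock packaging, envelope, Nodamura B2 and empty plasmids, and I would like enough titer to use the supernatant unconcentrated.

Start by asking what your construct already does for itself. Remedies aimed at the same obstacle needn't add up: after one clears it, the other can bring only its unwanted effects.

Your obstacle is double-stranded RNA from transcription in both directions. B2 blunts the cell's reaction to it, but your intron cuts the antisense transcript short before the duplex forms. In this setting B2 can actually cost titer, possibly by getting in the way of packaging, so you would transduce fewer T cells.

Use transfer, packaging and envelope plasmids only, and save B2 for inverted cassettes without the intron. Expect nearly dark producers, since the transcript stops before GFP; splicing removes the insert from the packaged genome, restoring expression in the targets. Titer on mouse cells at under 20% positive, looking for one to a few million transducing units per mL. If you get far less, look for splice sites flanking the packaging signal that could compete with the intron's.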